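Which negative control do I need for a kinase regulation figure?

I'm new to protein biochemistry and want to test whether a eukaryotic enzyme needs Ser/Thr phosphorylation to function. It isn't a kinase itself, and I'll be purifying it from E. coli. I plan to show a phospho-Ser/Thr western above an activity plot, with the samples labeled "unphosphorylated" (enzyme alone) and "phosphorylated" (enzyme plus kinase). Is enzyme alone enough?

That sample only earns the label "no kinase added". A protein can be phosphorylated by the time you purify it from bacteria. The E3 ligase SINA2 is, and stripping the phosphate sharply cuts its activity in the test tube. I wouldn't assume your enzyme does the same, but your figure assumes it doesn't.

Keep some dialyzed enzyme untouched. Treat more with lambda phosphatase for two hours at 30 °C, next to a mock lacking phosphatase. Remove or inhibit the phosphatase, then incubate part of the treated enzyme with your kinase and ATP for an hour at 30 °C, with a kinase-dead control. Run equal amounts on your phospho-western and a tag western, and assay them all. You need the assay as well as the blots to learn whether the phosphate does anything.

If band and activity fade together and come back with kinase, phosphorylation is supporting function. Relabel your current control "as purified", and use the phosphatase-treated sample as the reference if it falls short of the mock on either measure.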